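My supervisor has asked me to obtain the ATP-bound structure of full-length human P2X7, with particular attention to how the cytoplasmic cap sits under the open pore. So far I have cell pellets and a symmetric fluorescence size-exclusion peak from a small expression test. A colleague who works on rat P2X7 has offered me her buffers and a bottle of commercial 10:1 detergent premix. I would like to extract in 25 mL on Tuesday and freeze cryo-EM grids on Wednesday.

The ratio on that bottle matters because my receptor is human. Diluted to 40 mM dodecyl maltoside (DDM), a 10:1 mix supplies only around 4 mM cholesteryl hemisuccinate (CHS). Even the 8 mM used for rodents falls short here. I want about 17 mM, close to 2:1 by weight.

So I will make my own, sonicating 511 mg DDM and 258 mg CHS Tris salt into solution for a final extraction volume of 25 mL. Only this step needs the increase.

My tidy peak cannot settle the matter. Human receptor given too little CHS can still yield good extracellular and transmembrane density while losing the very cap I was asked to examine. Since 17 mM is a working value with only qualitative support, I will sort the first particles in 3D and count those with cytoplasmic density. Many incomplete particles, despite full-length protein on a gel, would send me back to the sterol level. I won't judge by bound CHS, since the outer-leaflet molecules of the closed state have not been seen in the open state.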